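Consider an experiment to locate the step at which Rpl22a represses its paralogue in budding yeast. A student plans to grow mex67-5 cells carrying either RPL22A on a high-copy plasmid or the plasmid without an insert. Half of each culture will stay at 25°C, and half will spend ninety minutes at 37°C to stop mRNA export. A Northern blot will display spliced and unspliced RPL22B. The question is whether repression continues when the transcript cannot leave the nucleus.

Repression can be measured only if the control contains RNA to lose. At 37°C, the mex67-5 block itself depletes spliced RPL22B, and repression that is obvious at 25°C becomes masked. The nuclear exosome nuclease Rrp6 contributes to the loss. Deleting RRP6 raises both spliced and unspliced RNA and makes repression visible again, though it is not known to restore the transcript fully.

Because laboratories obtain differing results, the student first measures spliced RNA in empty-vector cells before and after the ninety minutes, with SCR1 as the loading control. A signal strong enough to show a severalfold decrease permits the original design. A signal near the detection limit calls for mex67-5 rrp6Δ, grown beside each single mutant.

The double mutant must meet two conditions. Its control signal must exceed that of mex67-5, and a known repressor, here RPL22A, must lower that signal. Failure of either is a reason to try a shorter shift or another assay.

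Timing comes next. No optimum has been established, so empty-vector samples are taken at 15, 30, 60 and 120 minutes. Early samples contain old cytoplasmic mRNA, whose surviving fraction is approximately 2^(−t/h) for elapsed time t and half-life h. Late samples carry a different risk, since three hours at 37°C sharply lowers spliced RPL22B in rrp6Δ alone, for unknown reasons. The harvest should fall after most old message has cleared and while the control remains plentiful.

The two RNA forms are quantified separately. Their ratio would mislead, because heat alters it without added Rpl22a and the deletion alters it further at 37°C. With S denoting normalised spliced RNA,

repression = 1 − S(RPL22A)/S(empty vector).

Both terms must share a strain, temperature and time. The student compares the result with repression before the shift and examines the same strain by in situ hybridisation. If repression persists and the transcript is retained, the student assigns it to the nucleus.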